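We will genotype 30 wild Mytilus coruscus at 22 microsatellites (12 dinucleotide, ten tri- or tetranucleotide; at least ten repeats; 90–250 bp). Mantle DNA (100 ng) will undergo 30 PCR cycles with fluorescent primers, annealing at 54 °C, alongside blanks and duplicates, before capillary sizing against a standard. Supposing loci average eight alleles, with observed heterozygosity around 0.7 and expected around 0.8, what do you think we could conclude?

Eight alleles per locus and an expected heterozygosity of 0.8 indicate abundant variation. Could stutter or long-allele dropout have produced that picture? Ample template, short products and capillary sizing limit these errors, and the tri- and tetranucleotide loci stutter little. More importantly, scoring heterozygotes as homozygotes hides variation, so it cannot account for an observed heterozygosity as high as 0.7. At worst, that figure is somewhat low.

The gap between observed and expected values corresponds to an inbreeding coefficient of about 0.12. Modest deficits like this are common in mussels, often through null alleles, and do not by themselves demonstrate inbreeding. Report Hardy–Weinberg tests and null-allele estimates by locus, correcting the tests for multiple comparisons.

You could conclude that the panel is highly polymorphic, that the sampled population is genetically diverse at these loci, with a modest heterozygote deficit, and that the markers, particularly those fitting Hardy–Weinberg proportions, should be informative for population and parentage studies.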